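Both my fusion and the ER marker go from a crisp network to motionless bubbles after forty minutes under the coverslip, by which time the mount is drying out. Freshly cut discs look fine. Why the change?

The cells are most likely dying on the slide. As the mount dries, the coverslip pulls down and crushes the tissue, and injured ER stops streaming and breaks into vesicles. Since the marker does it too and fresh discs look fine, there's little reason to blame your fusion.

In order of likelihood, the things to fix are:

1. Drying and compression. Support the coverslip on double-sided tape or dabs of vacuum grease, avoid thick veins, and top up with water from the edge.
2. Lack of oxygen. Submerged tissue can run short under glass, so leave the edges unsealed. For long time courses, try perfluorodecalin or a perfusion chamber.
3. Light damage. Use the lowest workable laser power and limit searching under the fluorescence lamp.

To tell them apart, check an unscanned area of an affected disc. If it's healthy, light is the problem. If it has bubbled too, leave a wet, supported mount for forty minutes. An intact network there implicates drying and compression, while more bubbles suggest oxygen.

For routine pictures, just cut each disc as you need it and replace it after 15 to 20 minutes. Check that the ER is still moving before you capture, and exclude images taken after it stalled, since stress can alter localization before bubbles appear.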